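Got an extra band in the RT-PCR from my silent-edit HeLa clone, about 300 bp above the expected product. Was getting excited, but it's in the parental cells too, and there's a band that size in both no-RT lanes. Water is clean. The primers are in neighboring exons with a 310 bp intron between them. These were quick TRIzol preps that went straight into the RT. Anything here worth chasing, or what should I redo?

This is almost certainly genomic DNA, and I wouldn't chase it. The extra size matches the intron, the band appears without RT, and TRIzol preps commonly carry some DNA. Its presence in the parental cells also means it isn't specific to your edit, while the clean water argues against contaminated PCR reagents.

You can redo this with the RNA you have:

1. Treat up to 10 µg in 50 µl with about 2 units of TURBO DNase for 30 minutes at 37°C.
2. Remove the enzyme with its inactivation reagent or a cleanup column, since heating RNA with magnesium fragments it.
3. Reverse transcribe equal amounts from clone and parent, about 1 µg each, with matched no-RT controls.
4. Repeat the PCR at around 25 to 30 cycles, including a genomic DNA lane as a size reference.

I expect the upper band to disappear. If it persists without RT, repeat the digestion with less RNA. A faint band only with RT is probably ordinary pre-mRNA, and becomes interesting only if it is reproducibly stronger in the clone relative to the spliced product.

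For expression measurements alone, a primer spanning the exon junction avoids the problem, but keep your current pair for checking splicing. In future preps, leave some aqueous phase behind to stay clear of the interphase.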